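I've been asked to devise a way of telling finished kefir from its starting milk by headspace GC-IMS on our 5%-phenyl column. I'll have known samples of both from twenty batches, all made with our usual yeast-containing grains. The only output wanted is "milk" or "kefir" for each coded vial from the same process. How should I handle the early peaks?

This is a crowded region, and where compounds share a position, one can easily be reported as another. Ethyl acetate and diacetyl can masquerade as three acetic acid peaks, with the acid itself undetected at 700 mg/L. Not every lab sees this, so to report acid I'd have to check all three standards and a low-yeast product containing at least as much. A diacetyl overlap might call for a polar column or a drift tube near 120 °C.

But a wrong name only does harm if the answer uses it, and mine names no compound. A peak that reliably distinguishes kefir from milk works whichever substance produces it. I'll use ordinary fingerprinting with our existing settings: align the spectra, number the peaks, train a classifier on their intensities, and test it on batches held out from training.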